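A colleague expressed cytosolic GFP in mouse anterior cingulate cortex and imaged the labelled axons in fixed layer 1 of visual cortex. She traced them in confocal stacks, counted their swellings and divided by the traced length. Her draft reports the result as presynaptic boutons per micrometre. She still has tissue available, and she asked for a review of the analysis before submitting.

Most people would first add a second scorer and exclude small swellings. However, scorers can agree on a swelling that is hollow or holds only mitochondria, and no size guarantees a synapse. Neither precaution finds synapses between swellings.

The synaptic share may be roughly two-thirds or above nine-tenths. Results vary among labs, and nobody has established whether pathway or method is the cause, so she should measure both errors herself.

1. Image axons and labelled vessels confocally, then acquire volume electron microscopy (EM) of the same tissue, spanning at least 40–50 µm in each dimension.
2. Fit an affine registration on vessel branch points.
3. Trace the EM axons crossing a 5 µm box at a labelled axon's predicted position. Discard those straying more than 5 µm from its path. Usually one remains after about 40 µm, though parallel bundles probably need longer.
4. Confirm the match with independently marked swellings, and use these as landmarks for neighbouring axons. Check the optical tracings against EM, since errors occur even with sparse labelling.
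5. Score every optically identified swelling for synaptic specializations to obtain p, the synaptic fraction. Search the intervening shafts to obtain s, the fraction of presynaptic sites detected optically.
6. Calculate bouton density as p × N / (s × L), for N swellings along length L. Propagate uncertainty in both fractions, and resample axons or animals.

Without EM, she should call N / L raw varicosity density and add a labelled sensitivity range with stated values of p and s, without presuming that the errors cancel. A provisional p = 0.63 suits only close matches to confocal counts on motor and secondary somatosensory corticocortical axons in fixed mouse layer 1. That value rests on thin evidence and ignores missed synapses, and her pathway is different.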